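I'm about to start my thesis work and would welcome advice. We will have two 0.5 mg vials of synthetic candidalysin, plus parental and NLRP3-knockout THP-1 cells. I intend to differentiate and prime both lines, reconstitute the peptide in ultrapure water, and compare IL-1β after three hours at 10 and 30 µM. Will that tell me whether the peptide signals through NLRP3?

It would tell you about the water preparation, which tends to be full of microparticles. At 10 µM, that material releases IL-1β from THP-1 cells through NLRP3. Peptide dissolved in DMSO does comparable damage at a tenth of the dose, and at that 1 µM dose its IL-1β release doesn't require NLRP3. A knockout alone won't reveal this difference.

Add 151 µL of neat DMSO straight to one dry vial for a 1 mM stock. Make up the second in water for comparison. Not all labs see the same thing, so look at each at 10 µM under 200× magnification, next to vehicle.

Give both cell lines each preparation at 0.1, 1 and 10 µM for three hours, without serum and with 1% DMSO in every well. Read LDH as well as IL-1β. Include parental cells pretreated for an hour with 2 µM MCC950, and use nigericin to validate both the drug and the knockout.

Centre your main experiments on about 1 µM from DMSO. Conclude that dissolved candidalysin uses NLRP3 only if the particle-free response falls too.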